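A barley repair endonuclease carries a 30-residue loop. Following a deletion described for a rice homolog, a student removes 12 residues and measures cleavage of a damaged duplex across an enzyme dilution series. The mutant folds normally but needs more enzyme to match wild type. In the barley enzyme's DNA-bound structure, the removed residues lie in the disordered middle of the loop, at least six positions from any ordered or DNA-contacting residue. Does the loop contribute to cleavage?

Early in a reaction, with substrate in excess, product is approximately P = aEt, where a is activity per unit enzyme, E is enzyme concentration and t is time. Matching product at the same time and substrate concentration gives:

a(wild type) / a(mutant) = E(mutant) / E(wild type).

This ratio reflects everything the deletion removed. When borrowed endpoints take out an ordered hinge residue that positions the substrate, it mixes the loss of that contact with the loss of the loop's body. Separating them then requires an interior deletion, a boundary add-back and a point mutant.

Here, however, the barley structure places both cuts well inside the disordered region. The hinges and their contacts remain, so the construct is already an interior deletion and there is no boundary contact to restore.

The student should therefore read the titration as usual. Choose a low conversion reached by both proteins, interpolate the enzyme concentrations and divide. Because the mutant is folded, its greater enzyme requirement means that the loop's body probably contributes to cleavage of this duplex.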